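Which moment does a measurement describe? Apolipoprotein F travels in blood partly attached to low-density lipoprotein, but gradually lets go during months of frozen storage. In old plasma, the attached amount may approach zero in every donor, erasing a real difference between groups.

Delay can also inflate a reading. Sediment samples fed a labelled nutrient are poisoned to stop respiration, yet for unknown reasons some keep making labelled carbon dioxide in storage. The mechanisms differ, but in each case an early form gives way to a later one, and the result partly records the sample's history.

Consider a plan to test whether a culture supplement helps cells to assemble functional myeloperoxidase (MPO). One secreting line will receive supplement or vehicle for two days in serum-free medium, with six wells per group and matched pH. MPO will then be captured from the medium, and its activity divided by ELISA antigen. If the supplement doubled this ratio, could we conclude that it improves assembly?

The claim concerns MPO at the moment of secretion, whereas the measurement follows up to two days of exposure to the culture. Active enzyme declines, as attached apolipoprotein does, and inactive enzyme builds up like the carbon dioxide. The agent here is hydrogen peroxide, produced by cells and by medium in the light. Its damage is irreversible and leaves the antigen count intact. A supplement that merely scavenged peroxide, or reduced its production, could therefore be credited with improving assembly.

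Matching the waiting times cannot help if the groups lose activity at different rates. Instead, condition both with catalase in light-protected complete medium, changed daily. Start near 0.5 µM and find a dose at which both ratios have plateaued, keeping catalase-free wells alongside. Add 50 nM at collection, and wash the captured MPO well so that no catalase reaches the activity reaction. Attribute an advantage that vanishes with catalase to peroxide exposure, and pursue better assembly only if the advantage persists.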